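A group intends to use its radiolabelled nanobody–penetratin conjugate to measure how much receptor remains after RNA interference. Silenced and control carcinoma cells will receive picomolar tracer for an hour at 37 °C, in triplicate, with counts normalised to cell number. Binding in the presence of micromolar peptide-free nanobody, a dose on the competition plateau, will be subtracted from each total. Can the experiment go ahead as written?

The design takes sensitivity to an inhibitor as proof of identity. That is unsafe wherever another process contributes to the measurement, because an inhibitor that reaches it too will add its share to the target's. Thus mirin, used to stop degradation of reversed DNA replication forks, also alters a rival pathway and possibly promotes their formation, so its effect can exaggerate degradation.

In this assay the additional process is the conjugate's adhesion to the cell surface at large. Any adhesion that the competitor prevents will be scored as receptor, and will matter most where receptor is scarce. An excellent knockdown could look mediocre. The plateau shows only that nothing more can be displaced.

The plan needs an addition, because excess peptide-free nanobody can reduce penetratin conjugate binding on nominally receptor-negative cells. The nanobody probably makes some nonspecific contacts itself. A blockable signal therefore doesn't establish that even a minimum amount of receptor remains.

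Include a full knockout of the same line, with and without competitor, matching cell amount, concentrations, time and temperature. The silenced cells cannot substitute, since their receptor content is the unknown. If the knockout shows no drop, keep the original calculation. If it shows one, deduct it from the drops on both silenced and control cells before taking their ratio, and state that this correction has yet to be validated.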